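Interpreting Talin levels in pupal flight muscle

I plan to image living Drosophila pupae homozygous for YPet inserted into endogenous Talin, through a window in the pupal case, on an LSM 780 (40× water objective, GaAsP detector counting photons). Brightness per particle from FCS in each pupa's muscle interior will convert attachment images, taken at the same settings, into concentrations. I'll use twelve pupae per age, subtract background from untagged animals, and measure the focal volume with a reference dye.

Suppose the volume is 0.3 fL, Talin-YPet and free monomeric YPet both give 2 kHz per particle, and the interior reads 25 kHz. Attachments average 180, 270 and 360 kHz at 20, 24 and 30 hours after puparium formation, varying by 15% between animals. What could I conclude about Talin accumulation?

Your conversion depends on one YPet giving the same count rate in the interior and at the attachment, so I would start with the label. Talin can dimerise, which would make each particle brighter, but your match to free YPet supports about one fluorescent tag per diffusing particle. Dimerisation at attachments would not spoil the count, since two tags still give twice the light. Immature or bleached YPet would make you underestimate Talin, but the visible fraction would have to double with age to explain your trend. That is unlikely for a fast-maturing protein imaged at modest power.

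The handling and optics come next. Opening the case can dry the animal, but brief imaging should have little effect. The immersion water and coverslip stay outside the pupal cuticle, so they should not change the pH or chloride around YPet, and the reference dye never touches the tissue. Tissue can enlarge the focus relative to the dye solution, shifting the absolute scale, but calibrating brightness in each pupa largely handles light loss at similar depths. Untagged animals cover autofluorescence.

Finally, detector dead time could compress the brightest readings. With a dead time of some tens of nanoseconds, losses at 360 kHz are roughly 1–3%, which would only slightly understate the rise.

You can conclude that Talin accumulates at attachments, approximately doubling in concentration between 20 and 30 hours. The interior holds 12.5 molecules per focal volume, or about 70 nM. Attachments hold 90, 135 and 180, corresponding to about 0.50, 0.75 and 1.0 µM, or 7-, 11- and 14-fold enrichment. With twelve pupae, each mean has a standard error near 4%, well below those changes. Report the values as concentrations averaged over the focal volume, since the adhesion layer itself is thinner than the focus.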